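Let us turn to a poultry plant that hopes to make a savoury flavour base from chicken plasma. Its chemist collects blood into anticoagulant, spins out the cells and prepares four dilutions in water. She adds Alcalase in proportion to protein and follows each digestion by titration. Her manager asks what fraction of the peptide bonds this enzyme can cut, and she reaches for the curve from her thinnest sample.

What did adding water achieve? She diluted the salts, but she cut the enzyme equally, so their ratio never moved. With citrated cattle plasma, even thin samples can read about a third low. For chicken, she must find out.

She should dialyse a portion cold, using a 14 kDa membrane, until the bath stays about as conductive as fresh distilled water. Next she measures protein afresh, doses accordingly, and repeats her thinnest and thickest digests beside untreated controls. If dialysis lifts the curves, her original answer understated what those proteins allow.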